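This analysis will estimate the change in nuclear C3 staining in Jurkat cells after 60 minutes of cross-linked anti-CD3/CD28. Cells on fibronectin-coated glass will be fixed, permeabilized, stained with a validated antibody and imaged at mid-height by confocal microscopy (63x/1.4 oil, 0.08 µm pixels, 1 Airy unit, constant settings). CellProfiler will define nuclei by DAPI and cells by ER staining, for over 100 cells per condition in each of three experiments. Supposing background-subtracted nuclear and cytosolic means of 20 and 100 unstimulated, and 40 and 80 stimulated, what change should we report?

At face value, nuclear C3 staining doubles while cytosolic staining falls by 20%, taking the nuclear-to-cytosolic ratio from 0.2 to 0.5.

Jurkat cells have a thin cytoplasm, so blur or misplaced boundaries could mix the two signals. To change the reading, that mixing would have to affect much of the nuclear area and differ substantially between conditions. Here, lateral resolution is roughly 0.25 µm and the optical section is under about 1 µm, against a nucleus roughly 8 to 10 µm across and a rim of roughly 1 to 2 µm. At mid-height, mixing is confined to a narrow border. It also applies to both conditions and would tend to shrink the difference slightly, so it cannot plausibly account for a doubling.

The straightforward reading holds. We will report a twofold increase in mean nuclear C3 staining, a 20% cytosolic decrease and a 2.5-fold rise in their ratio, consistent with redistribution toward the nucleus. Uncertainty will be calculated across the three experiments, treating each as one replicate.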